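Procedures that copy or capture mixed DNA seldom recover every sequence equally, and deeper sequencing merely samples the same skewed pool again.

Bacteria with extreme GC content illustrate the consequence. Genome assemblies built first from short reads can lack entire gene clusters despite ample coverage, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal the missing genes. Good average coverage thus says little about any particular sequence.

**Worked case**

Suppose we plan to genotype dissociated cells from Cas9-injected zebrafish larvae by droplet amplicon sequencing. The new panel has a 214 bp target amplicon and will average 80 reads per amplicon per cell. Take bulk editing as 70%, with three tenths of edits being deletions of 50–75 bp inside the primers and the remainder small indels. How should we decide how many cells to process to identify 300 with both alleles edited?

The calculation depends on recovering several kinds of sequence, and any that fare badly will be underestimated. An average of 80 reads can hide a weak allele just as genome-wide depth hides a missing cluster. Bulk reads, like the long-read assembly, supply a second view, though the mechanisms of loss may differ.

Here the doubtful products are those shortened to 139–164 bp, below a provisional warning line of 170 bp. Missing them would leave us short of our 300 cells.

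In human cells, short droplet amplicons can substantially under-report deletions over about 40 bp that spare both primers. The evidence is narrow, so in zebrafish this needs checking. Begin by budgeting for 0.70 × 0.70 = 49% reported editing, the small indels alone. Pilot both assays on one suspension and compare deletion lengths. Then divide 300 by the pilot's biallelic fraction and genotyping rate. If these were 0.25 and 0.80, we would need to sequence 1,500 cells.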